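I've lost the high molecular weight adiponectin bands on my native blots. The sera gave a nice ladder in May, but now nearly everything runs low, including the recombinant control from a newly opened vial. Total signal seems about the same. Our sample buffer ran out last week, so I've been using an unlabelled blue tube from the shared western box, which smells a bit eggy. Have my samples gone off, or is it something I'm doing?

Your sera are probably fine, and the blue tube is the likely culprit. An eggy smell suggests DTT or beta-mercaptoethanol, so it is probably reducing Laemmli buffer. High molecular weight adiponectin depends on disulfide bonds, and reduction collapses it into smaller forms without losing protein. That explains both the unchanged total signal and the fresh control running low.

Make new native buffer. For Tris-glycine gels, a standard 2x recipe is 125 mM Tris-HCl pH 6.8, 20% glycerol and 0.01% bromophenol blue, with no SDS or reducing agent. Don't heat the samples, and go back to your original sera, since anything already mixed with the blue buffer won't reliably reassemble.

To confirm it, run one serum and the recombinant control in each buffer on the same gel. Leave a couple of empty lanes between the sets, because reducing agent diffuses sideways. If the ladder returns with the fresh buffer, you have your answer.

If both sets still run low, remake the running buffer and check that the gel type matches what you used in May. Then check transfer, as the largest complexes are the hardest to move out of the gel. Only suspect storage if the control recovers and the sera don't, in which case try an aliquot that has never been thawed.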